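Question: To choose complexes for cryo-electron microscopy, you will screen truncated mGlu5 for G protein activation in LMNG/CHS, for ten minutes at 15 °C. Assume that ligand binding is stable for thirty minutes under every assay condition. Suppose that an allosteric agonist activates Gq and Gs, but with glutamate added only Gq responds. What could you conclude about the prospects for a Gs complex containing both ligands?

Model answer: Thermal unfolding is the obvious concern, but binding outlasts the assay.

More important, the protein is being judged away from its membrane. A folded protein may still need its surroundings to orient it or add contacts. Bcl-xL without its membrane anchor remains folded, yet can fail to inhibit a calcium channel, possibly because it is no longer positioned properly.

Here the bilayer itself is missing, so the screen could reject a workable complex.

One can conclude only that Gs activation is undetectable with both ligands in LMNG/CHS. Detergent can deprive mGlu5 of this one response while preserving the others, so ligand-directed selectivity is not established. Before abandoning the complex, repeat the screen in 12% DMPC:CHAPSO bicelles at 2.8:1, with no ligand, each alone and both. If Gs activation rises above the bicelle baseline with both ligands, keep the complex as a candidate and pursue it in lipid.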